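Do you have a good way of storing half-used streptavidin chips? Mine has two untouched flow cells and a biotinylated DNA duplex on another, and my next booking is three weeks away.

Store it wet at 4 °C. Streptavidin and DNA usually keep well for three weeks.

1. Wash off any bound protein with your usual regeneration, flush with buffer and undock.
2. Slide the insert out of its sheath with clean forceps, without touching the gold.
3. Submerge it in a 50 mL tube of filtered HEPES-buffered saline with 1 to 3 mM EDTA to inhibit nucleases. Keep the sheath clean and dry, and note which cells are free.
4. Before docking, rinse briefly with water, dry the support and glass side with clean nitrogen, and reinsert it in its original orientation.

Prime, then repeat a known injection. If the response has dropped, try reannealing with 1 µM of the unbiotinylated strand in buffer containing 0.5 M NaCl.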